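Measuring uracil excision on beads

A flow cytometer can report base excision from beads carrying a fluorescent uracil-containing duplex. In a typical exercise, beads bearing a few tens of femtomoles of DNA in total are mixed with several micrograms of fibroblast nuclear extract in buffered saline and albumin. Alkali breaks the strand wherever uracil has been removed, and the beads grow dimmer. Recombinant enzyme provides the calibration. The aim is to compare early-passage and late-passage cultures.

The reaction needs one further ingredient, nonspecific competitor DNA. Nuclear extract is rich in proteins that bind DNA, and a scarce tethered substrate appears to become coated with them. Active samples then leave the beads bright, and raising the dose makes matters worse, even though the calibration looks normal. Competitor gives these proteins somewhere else to bind.

Begin with herring sperm DNA at 1 µg/ml in every tube, including calibrators. Titrate it at the largest extract dose, and adopt the lowest concentration that gives maximal cleavage without shifting the calibration. In microplates lacking competitor, inhibition sets in near 0.5 µg of extract, but that figure has a narrow basis and should be checked for beads.

To test accessibility, follow extract with excess recombinant glycosylase and then alkali. These beads should dim as much as beads given the enzyme alone.

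Finally, fit calibrator fluorescence to y = A·exp(−Bx) + C and convert readings clear of the plateau to activity with x = −ln[(y − C)/A]/B. Compare cultures over dilutions that give constant activity per microgram.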